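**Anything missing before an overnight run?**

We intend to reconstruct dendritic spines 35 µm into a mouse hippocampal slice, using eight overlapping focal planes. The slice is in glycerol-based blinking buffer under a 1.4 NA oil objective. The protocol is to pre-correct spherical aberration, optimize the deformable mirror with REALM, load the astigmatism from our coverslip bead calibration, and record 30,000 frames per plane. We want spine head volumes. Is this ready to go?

**Best answer**

One step carries a surface setting into the interior on the assumption that correction has made the two places equivalent. But a corrector only removes the distortions within its repertoire. What remains can blunt a deliberately added signal even when the image looks sharp.

For you, the leftover is higher-order spherical aberration, which grows with depth even in glycerol, and the signal is spot ellipticity. Expect spots that are too round, heads compressed in z, and possibly planes that won't stitch. You couldn't fully rescue the night's data afterwards, because axial error is roughly the uncertainty in wx − wy divided by its slope against z, and that slope will have dropped.

Change the loading step so that astigmatism increases with depth. Simulate your point spread function at 35 µm, preferably vectorially, then refocus and subtract just the corrected modes. Try a series of amplitudes, and keep the one whose fitted curve best matches your bead calibration. Load that after REALM. Start the long run once a few known stage steps, scaled for focal shift, read back correctly and a spine shared by two planes lines up.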